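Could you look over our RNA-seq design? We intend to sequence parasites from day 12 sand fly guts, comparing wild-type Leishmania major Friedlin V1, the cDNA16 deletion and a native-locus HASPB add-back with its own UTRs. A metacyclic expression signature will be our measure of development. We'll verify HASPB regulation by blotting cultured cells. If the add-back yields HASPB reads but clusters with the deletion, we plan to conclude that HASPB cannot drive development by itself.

Reads will establish transcription, but your conclusion needs protein in the gut. A HASPB add-back of this design can produce RNA in flies and properly regulated protein in culture, yet be negative by immunofluorescence at day 12. Deeper sequencing cannot close that gap.

Add a fourth line carrying the intact locus, which restores both protein and development. From every infection, reserve some day 12 flies for midgut smears. Fix these in 100% methanol, permeabilize with 0.2% Triton X-100 in PBS, block, and apply anti-HASPB followed by a fluorescent secondary. Process the four lines in one batch and note the stages present. Use real infections, as adding midgut homogenate to cultures does not reproduce the HASPB loss.

Read the clustering in light of those slides. With working controls, a deletion-like profile and normal HASPB staining support insufficiency. With no staining and few metacyclics, the construct may have failed, or the cells may have stopped short of the expressing stage. For that result, report a failure to restore the metacyclic signature and leave HASPB's sufficiency open.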